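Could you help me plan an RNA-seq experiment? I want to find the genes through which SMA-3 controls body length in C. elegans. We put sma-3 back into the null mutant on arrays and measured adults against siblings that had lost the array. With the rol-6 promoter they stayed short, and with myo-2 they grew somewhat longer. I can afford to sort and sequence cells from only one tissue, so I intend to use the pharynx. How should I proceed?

Your lengths reflect both where each promoter makes SMA-3 and whether it supplies enough at the right time. The rol-6 and dpy-7 collagen promoters can work in hypodermis yet give no Smad rescue, possibly because they cycle with molts. That explanation is untested, but you could be discarding the tissue you most need to sequence.

1. Build elt-3::sma-3, after confirming that your cassette rescues under its native promoter.
2. Meanwhile, inject myo-2::sma-3 with and without your rol-6 construct, ideally including marg-1::sma-3 in both mixes to cover marginal cells. A construct that does nothing alone can add substantial length here.
3. Start several lines per mix from fluorescent larvae. Measure at 96 hours after egg laying at 20°C, and again around 120 hours, when all are laying.
4. Compare each line's gain, 100 × (transgenic mean / sibling mean − 1), with native rescue.

If elt-3 rescues even partly, or rol-6 improves the mix, hypodermis remains a candidate for sequencing. Labs disagree about these promoters, so run them side by side before spending your budget.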